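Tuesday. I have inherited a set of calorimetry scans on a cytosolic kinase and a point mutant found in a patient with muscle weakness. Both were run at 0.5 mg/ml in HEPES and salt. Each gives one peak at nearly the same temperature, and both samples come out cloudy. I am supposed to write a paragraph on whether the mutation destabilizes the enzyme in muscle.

The cloudiness tells me that these proteins aggregate, and crowded cytoplasm favours aggregation in a way that HEPES and salt do not. The matching peaks could therefore conceal a defect. I will scan both proteins with and without 30% Ficoll, in replicate, keeping concentration and scan rate fixed and matching the reference solutions. I will subtract the wild-type peak temperature from the mutant's in each medium, then test whether that difference becomes more negative in Ficoll. Precedent is sparse, so any shift needs a Ficoll titration, plus dextran and sucrose controls.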